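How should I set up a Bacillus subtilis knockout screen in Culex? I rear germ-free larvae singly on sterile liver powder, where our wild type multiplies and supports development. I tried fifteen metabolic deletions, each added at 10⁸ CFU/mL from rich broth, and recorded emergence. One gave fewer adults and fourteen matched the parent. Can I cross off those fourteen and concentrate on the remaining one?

Keep all fifteen and repeat the screen from roughly 10³ CFU/mL. Your larvae eat bacteria, and you gave them a large serving prepared in rich broth. That probably supplies what a mutant cannot make from liver powder, so a substantial defect can vanish altogether. With a small inoculum, nearly everything the bacteria provide has to come from the larval diet.

Begin with a wild-type pilot at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include bacteria-free wells and your one impaired mutant. Take the lowest dose at which wild type reliably produces adults. Support for this approach comes from very few E. coli mutants in Aedes, so the best dose for Culex is yours to establish.

Next, wash the overnight cultures and dilute them serially in sterile water. Calculate the addition as target density × final volume ÷ stock density. For example, diluting 2 × 10⁹ CFU/mL by 10,000 gives 2 × 10⁵, and 150 µL of that in a final 30 mL gives 10³. Plate some to check. Give every well the same ration, and run 10⁸ alongside to look for rescue.

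If you worry that weak growers will fall behind, measure them. Plate the water on several days, and plate homogenates of washed larvae, including fourth instars. Record adults, stalled larvae, dead pupae and time to emergence. Compare adulthood using a binomial mixed model with a random effect for independent experiment.

A mutant that reaches normal numbers but yields fewer adults probably provides poorer metabolic support, which you should confirm by complementation. Recovery at 10⁸ fits the idea that the inoculum compensated. If both bacterial counts and emergence are low, you cannot yet tell why, so try intermediate doses. A strain that cannot multiply in the water cannot be judged from a small inoculum at all.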